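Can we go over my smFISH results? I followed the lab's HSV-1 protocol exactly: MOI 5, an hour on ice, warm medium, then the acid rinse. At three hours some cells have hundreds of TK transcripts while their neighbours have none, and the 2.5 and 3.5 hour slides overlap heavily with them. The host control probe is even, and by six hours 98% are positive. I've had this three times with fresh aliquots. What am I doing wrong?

Probably nothing. Ice and acid synchronise entry, but HSV-1 transcription still starts hours apart in neighbouring cells. Much of that spread seems to arise inside the nucleus, as cells differ in their state and in how many genomes become active. TK also has to wait for immediate early proteins, then rises quickly, so a modest delay can mean zero versus hundreds of transcripts. Your even host probe and 98% positivity argue against poor hybridisation or weak virus, and slides thirty minutes apart should overlap.

For the next run, I'd make these changes:

- Sample hourly from two to six hours, scoring a few hundred cells each time. Report the fraction positive and the counts per positive cell, since a mean hides the pattern.
- Add an ICP4 antibody or ICP27 probe. Cells lacking both this and TK probably haven't started, while those with only the immediate early marker are partway there.
- If you need tighter timing, go straight from ice to 39°C and stay there. Warmth narrows onset most, and MOI 20 helps even though 5 infects nearly every cell. The gain for TK is uncertain, so compare MOI 5 with 20, each at 37°C and 39°C. Add a one-hour slide to catch early starters, and 39°C mocks because heat alters host transcription.

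If that's still too broad, film an immediate early reporter virus on gridded dishes before fixing, and plot TK counts against time since each cell's onset.

Keep your three runs, as they're usable replicates. Where spots merge in bright cells, estimate counts by dividing background-subtracted intensity by the median single-spot intensity.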